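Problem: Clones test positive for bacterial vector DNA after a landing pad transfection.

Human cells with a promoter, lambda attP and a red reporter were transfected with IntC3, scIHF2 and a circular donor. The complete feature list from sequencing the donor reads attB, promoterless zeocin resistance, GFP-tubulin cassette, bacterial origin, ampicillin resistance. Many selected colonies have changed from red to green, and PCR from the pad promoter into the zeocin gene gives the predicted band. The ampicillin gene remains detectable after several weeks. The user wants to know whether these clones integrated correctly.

Draw the expected locus from the att sites actually present in the donor. This donor has attB alone, so open it there and use the standard attP × attB product:

genomic flank – pad promoter – attR – zeocin resistance – GFP-tubulin – backbone – attL – red reporter – genomic flank.

A different map is needed when a donor carries attL as well as attB. IntC3 then tends to use attL, placing the backbone directly behind the pad promoter, and a screen limited to attB junctions can miss targeted clones. The sequenced plasmid has no attL, so that concern does not apply. The band already obtained supports ordinary insertion. The ampicillin gene is also expected, because one crossover with a circle inserts all of it.

Complete the usual verification as follows.

1. Test the other junction with a primer reading out of the backbone's far end and a reverse primer in the red reporter. Use parental DNA and donor plasmid as separate negative controls.
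2. Subclone colonies that give both junction bands. Drug resistance and a color change are useful for choosing candidates, but they do not establish the structure.
3. Sequence both products from each subclone. Look for attR next to the pad promoter and attL next to the red reporter.
4. Run overlapping PCRs through the resistance gene, tubulin cassette and backbone to confirm their order.
5. Check copy number by Southern blot with a donor probe, choosing a digest whose probed fragment extends into the genomic flank. Expect one band of the predicted size. Additional bands suggest tandem or off-target copies.
6. Decide whether the backbone matters for the application. If it must go, use a donor with directly repeated loxP or FRT sites around it, excise it with Cre or Flp, and verify the deletion.

Accept clones that pass the first five steps as correctly integrated.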